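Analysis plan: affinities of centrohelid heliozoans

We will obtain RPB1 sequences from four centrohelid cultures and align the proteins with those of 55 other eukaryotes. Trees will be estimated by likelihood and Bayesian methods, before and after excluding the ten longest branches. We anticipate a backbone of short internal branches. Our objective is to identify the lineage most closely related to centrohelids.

Announcing a surprising sister group because its support survived the exclusions could mistake similar rates for common descent. Slow RPB1 sequences can form just such groups, and the reason remains uncertain.

Our main test of any unexpected clade will therefore use other genes. We will seek the same grouping where its members are not unusually slow, and survey shared derived indels and intron positions. Markers in RPB1 itself will not exclude transfer, and a lack of markers will weigh only lightly against the clade.

As a secondary check, we will reduce each lineage to its shortest-branched sequence and tally every sequence's unique substitutions in otherwise invariant columns. Suspect members will enter singly so that they cannot mask one another, and near-equal tallies will be tied. If all fall among the slowest, we will distrust the support without declaring the clade false. Any other outcome will make slowness a less likely explanation, but will not waive the main test.

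We will accept an independently corroborated sister group and report any other unexpected one as unresolved by RPB1.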